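Why should one contributor's gain be another's loss?

A permanently active receptor raises a phosphorylation signal in cultured cells. Overexpressed in the developing fly wing, it lowers that signal, probably because it contributes little there while taking a partner that the resident receptor needs.

Software estimating immune cell abundance from tumour RNA must split a common signal between similar T cell types. A few extremely expressed genes can tip the fit toward one, depressing the other. The mechanisms differ, but each case divides something finite.

**Worked case**

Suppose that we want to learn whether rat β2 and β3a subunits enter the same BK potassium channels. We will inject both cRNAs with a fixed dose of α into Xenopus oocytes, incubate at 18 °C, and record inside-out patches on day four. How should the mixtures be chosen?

Again two claimants divide one stock, so either may be squeezed out. Sites on α correspond to the receptor's partner or the common signal. Lopsided occupancy would make mixed channels scarce, falsely suggesting segregation. Troublesome genes can be dropped from a fit, but both subunits must stay, so we calibrate.

Equimolar human β2 and mouse β3a behave essentially like β2, though β3a expresses well alone. This bias is unexplained and may differ for rat subunits. Hold β2:α near 1:1 and compare β2:β3a at 1:1, 1:4, 1:8, 1:12 and 1:24 with single-β controls, reversing the series if β3a dominates. Fit one conversion from injected to effective ratios across the series, then compare assembly models.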